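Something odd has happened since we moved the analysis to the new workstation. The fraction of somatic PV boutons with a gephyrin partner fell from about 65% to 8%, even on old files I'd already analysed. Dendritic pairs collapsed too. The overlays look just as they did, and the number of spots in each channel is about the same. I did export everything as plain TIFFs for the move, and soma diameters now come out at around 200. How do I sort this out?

The TIFF export almost certainly lost your spatial calibration, so distances are now in pixels. A 15 to 20 µm soma measuring 200 implies roughly 0.1 µm per pixel, making your pairing cutoff about ten times too strict.

Reopen the original microscope files with Bio-Formats, or restore the pixel width, height and z step from their metadata (Image, then Properties, in Fiji). Use the recorded values for each acquisition, since zoom may have varied.

Rerun one old file with the original cutoff, and you should recover its earlier result, around 65%. If diameters are corrected but pairing stays low, check the z step and the cutoff's units. Then rerun everything analysed since the move, and use OME-TIFF for future exports to preserve the scale.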